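A hasty reader would blame every seizure on cell loss when inhibitory neurons are killed in Vgat-FlpO mice. But this engineered line can seize after surgery without any deliberate killing, possibly because its insertion weakens inhibition. Comparison with noncarriers then exaggerates the effect.

Similarly, a viral mutant may differ from its repaired control through stray mutations acquired during routine handling, which can inflate or hide the effect of the intended change. Both stocks contribute something that the experimenter never asked for.

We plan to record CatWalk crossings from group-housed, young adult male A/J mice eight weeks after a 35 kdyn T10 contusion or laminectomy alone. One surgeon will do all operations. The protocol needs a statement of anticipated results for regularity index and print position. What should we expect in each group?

Any forecast from standard norms treats this particular line as typical, although its inheritance enters every reading alongside the treatment. The contusion stands where the neuron killing or viral edit stood, and the native A/J gait is the unrequested extra. Expect shams near 50% regularity, far below the usual 95–100%, with abnormal print positions. Expect little further change with injury, probably because the baseline is so poor.

Against published norms, we would blame the strain's gait on the lesion. Against shams, we could miss the lesion altogether. Properly matched controls, the main remedy in the other two cases, therefore solve only half of this problem. The outcome must also suit the strain.

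1. Specify girdle support as primary, since the lasting A/J deficit shows chiefly there. It is the percentage of time on the two forepaws alone or the two hindpaws alone.
2. Specify four-paw support as secondary, and predict no direction for either.
3. Estimate their differences and variability in an eight-week pilot.
4. Average three or more uninterrupted crossings, compare with concurrent A/J shams, and check results against walking speed and Basso scores.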